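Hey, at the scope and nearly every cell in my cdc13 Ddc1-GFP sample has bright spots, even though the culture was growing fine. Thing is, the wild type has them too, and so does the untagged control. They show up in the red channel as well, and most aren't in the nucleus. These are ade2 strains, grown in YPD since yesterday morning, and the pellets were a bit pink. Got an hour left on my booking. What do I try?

Those spots are almost certainly autofluorescence from the ade2 pigment. As the cells use up the adenine in YPD, they accumulate an intermediate in the vacuole that glows in both green and red. That fits the pink pellets, and the untagged control shows that it isn't Ddc1.

You won't clear it in an hour, because it has to be diluted out by growth, but you may still get something useful today. Spin down 1 ml, wash twice and resuspend in synthetic complete medium with adenine to remove the background from the YPD itself. Keep the cdc13 cells at their experimental temperature while you do it. If you have a younger culture with a white pellet, use that instead.

Then take green, red and transmitted light images with identical settings for all three strains, using a narrow bandpass GFP filter if there is one. Real Ddc1 foci should be small, nuclear and green only, while the pigment appears in both channels and sits in the vacuole. A z-stack at 0.3 to 0.5 µm steps helps separate them. Look first at large-budded cdc13 cells, but expect few foci if the culture is saturated or has stayed at permissive temperature. If nothing stands out from the untagged control after fifteen minutes, save some reference images and rebook. I wouldn't quantify today's samples.

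For next time, grow the cells in synthetic complete with adenine at 100 mg/l, including the overnight starter, at about 23°C if this is cdc13-1. Dilute in the morning and allow at least two doublings, aiming for an OD600 of 0.3 to 0.6. For a temperature-sensitive allele, shift half to restrictive temperature for about two hours and image promptly. Tagged wild type treated with 0.03% MMS for an hour or so makes a useful positive control. Check that the pellets are white before you head to the scope.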